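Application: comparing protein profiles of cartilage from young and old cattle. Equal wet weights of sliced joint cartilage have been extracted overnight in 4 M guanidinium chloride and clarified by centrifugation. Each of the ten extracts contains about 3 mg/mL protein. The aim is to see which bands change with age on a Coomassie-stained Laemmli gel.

**What to expect.** Guanidinium precipitates dodecyl sulfate and disturbs stacking, so an uninterrupted run is likely to distort. Cleanup is often unnecessary, however, because enough protein can enter the gel despite the deposit.

**Action.** Dilute every extract to 3 M so that adjacent lanes behave alike. Here, mix 12 µL of extract with 4 µL of water. Add 4 µL of 5× Laemmli buffer, boil, and load promptly. Hold at 80 V until the wells contain precipitate and the dye is inside the stacking gel. Only then switch off, flush the wells, and replace the running buffer in the gel compartment. This removes the obstruction and excess salt. Finish and stain normally.

**If lanes are uneven.** Recheck the dilutions and load a smaller volume.

**If bands are faint.** Verify the protein input and flush slightly later. Use ethanol precipitation if either fault persists.

**Limits.** Supporting evidence is thin, and recovery is unmeasured. Before relying on cartilage results, run known proteins with and without guanidinium, several lanes apart, to expose losses or shifts.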